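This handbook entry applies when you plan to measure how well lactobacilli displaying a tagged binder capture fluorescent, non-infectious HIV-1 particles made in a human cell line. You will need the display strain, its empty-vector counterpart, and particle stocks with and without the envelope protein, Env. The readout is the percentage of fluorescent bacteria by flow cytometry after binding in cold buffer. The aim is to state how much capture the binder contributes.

Most people first subtract the signal from Env-deleted particles. With *Lactobacillus rhamnosus* and HEK293T-made particles, this hides roughly half the capture. Env-deleted particles label about three times as many empty-vector cells as Env-bearing particles do, and stick about equally to display cells. The sticking probably involves bacterial mannose-binding lectins.

1. Match the stocks by p24 capsid content, so that the tubes receive comparable particle doses.
2. Prepare PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) for samples and controls alike. In the system above, this cuts Env-deleted sticking about four- to sixfold and preserves Env-bearing binding to display cells. Omit the sugar if your binder recognizes mannose or you want total capture, including natural adhesion.
3. Set up both particle types on both strains, adding 2.5–20 µL of stock to 3 × 10⁷ bacteria. The four combinations separate dependence on Env from dependence on the binder.
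4. Add sugar-free duplicates to your first run with any new strain, producer cell or binder, since the figures above apply to one strain in cold buffer. Keep the sugar if it lowers Env-deleted sticking while preserving Env-bearing binding to display cells.
5. Incubate for 4–5 hours at 4 °C to allow binding. Wash away free particles, fix, and record the percentage of fluorescent bacteria.
6. Stain the display tag separately, because fewer than half the cells may carry the binder.
7. Choose the background carefully, as this matters most. The sugar neither lowers Env-bearing binding to empty-vector cells nor improves separation from that control. It pushes the Env-deleted signal below that background, so subtracting the Env-deleted signal would inflate capture. Report the Env-bearing percentage on display cells minus the Env-bearing percentage on empty-vector cells.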